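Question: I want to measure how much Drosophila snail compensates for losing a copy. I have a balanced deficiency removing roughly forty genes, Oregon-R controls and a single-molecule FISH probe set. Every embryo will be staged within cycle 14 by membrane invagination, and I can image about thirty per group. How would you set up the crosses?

Best answer: Most people would worry about age differences, but your membrane staging lets you match those.

I'd look at the forty genes. Removing that much to test one thing risks changing the system that supports it. In Zymomonas bacteria, deleting ATP synthase's catalytic part also weakens other ATP production, for unknown reasons, so the mutant can exaggerate the enzyme's contribution.

Your supporting system is the egg. A mother carrying the deficiency probably provisions it differently, and you would score the consequences as compensation. With snail, this can make a partial recovery look total, even though transcription is zygotic. Your particular deficiency needs its own test.

Cross deficiency males to Oregon-R females, and compare their one-copy offspring with embryos from Oregon-R parents. Run the reverse cross at the same time. Calculate the one-copy to two-copy ratio, R, for each, and report both, but take your compensation estimate, 2R − 1, from the deficiency fathers.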